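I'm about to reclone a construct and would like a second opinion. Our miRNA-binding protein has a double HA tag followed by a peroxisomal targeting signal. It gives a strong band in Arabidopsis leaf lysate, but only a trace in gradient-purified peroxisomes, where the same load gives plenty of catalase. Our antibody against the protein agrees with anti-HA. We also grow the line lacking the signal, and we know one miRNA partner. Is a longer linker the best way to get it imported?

Hold off on recloning, because import may already work. HA-tagged carriers can deliver RNA efficiently while barely registering in peroxisomes with either antibody. Purify both lines in parallel and probe for your known miRNA across biological replicates. If it accumulates in peroxisomes only with the signal, keep the construct, provided both total extracts contain it and catalase recovery is comparable. Blot the fusion separately, using a loading series above the catalase load, and report the amounts. If neither RNA nor protein is detectable, import remains unproven and a buried C-terminus is worth considering.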